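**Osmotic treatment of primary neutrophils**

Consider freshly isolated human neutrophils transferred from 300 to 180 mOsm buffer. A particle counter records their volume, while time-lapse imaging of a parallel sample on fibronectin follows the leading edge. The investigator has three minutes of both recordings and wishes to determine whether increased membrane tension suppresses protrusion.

The customary approach treats swelling as proof of increased tension, overlooking surface folds that can apparently open with almost no added force. Instead, estimate area demand from A/A₀ = (V/V₀)^(2/3). A 50% volume gain needs about 30% more area, well within a neutrophil's roughly 100% reserve. Predict unchanged tether force, however low its resting value.

Because published outcomes vary, verify this by pulling tethers from individual cells before and after dilution, with isotonic controls. Attribute stalled protrusion to tension only after measuring a rise. If necessary, try stronger dilutions while monitoring cell integrity.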